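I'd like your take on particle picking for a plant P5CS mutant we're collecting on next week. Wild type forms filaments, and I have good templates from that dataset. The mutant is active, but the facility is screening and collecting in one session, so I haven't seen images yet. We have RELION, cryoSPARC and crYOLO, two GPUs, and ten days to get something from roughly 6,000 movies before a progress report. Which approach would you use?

I'd start without templates in cryoSPARC, because an active mutant won't necessarily form wild-type filaments. Map the mutation onto your structure now. If it's at a filament interface, especially with a lower melting temperature than wild type, assembly may be weakened, so set up blob picking first. Preprocess during collection, using Live if available, and let the first 200 micrographs decide.

If you see filaments, run the filament tracer with the wild-type diameter and segments spaced about one helical rise apart, then repick using the mutant's own 2D classes. If those match wild type, your existing templates, filtered to 20 Å, are fine. If you see tetramers or short stacks, use blob picking instead, and run both for a mixture. Keep crYOLO for crowded or faint filaments, training on 20 to 30 micrographs.

Settle picking on 500 movies by day two, then classify the full set binned, leaving most of the week for refinement. Ask the facility to collect even without filaments, provided the particles look good.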